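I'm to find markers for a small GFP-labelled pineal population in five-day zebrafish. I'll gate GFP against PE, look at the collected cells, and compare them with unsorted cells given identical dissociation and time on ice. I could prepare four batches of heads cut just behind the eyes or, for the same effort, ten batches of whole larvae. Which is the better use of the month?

Dissociation stress is the obvious worry, but the matched reference should largely cancel it.

What bothers me is asking one signal to discriminate among every tissue present. Anything else bearing it gets counted as my target, every time. Listeria typing has this trouble: different serotypes can give identical PCR bands, however often the test is rerun.

My impostors would probably be digestive cells, autofluorescent or faintly expressing GFP. Ten batches would just make me more confident that their genes were pineal.

I'll take heads. Against whole-larva RNA, abundant enzymes exclusive to the pancreas can outrank stress genes and leave true markers far down the list, even with my gate and microscope check. I'll pilot with qPCR for trypsin, elastase and chymotrypsinogen, which should show no enrichment, let known pineal markers set my search depth, and validate in situ.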